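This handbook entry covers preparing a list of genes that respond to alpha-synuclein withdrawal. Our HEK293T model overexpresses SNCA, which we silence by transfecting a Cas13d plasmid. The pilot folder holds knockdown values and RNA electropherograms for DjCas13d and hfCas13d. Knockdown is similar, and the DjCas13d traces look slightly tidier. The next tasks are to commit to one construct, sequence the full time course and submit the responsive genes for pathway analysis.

1. **Leave the traces out of the enzyme decision.** DjCas13d can alter hundreds of genes with its rRNA intact, and these would masquerade as synuclein biology. The usually cleaner hfCas13d sometimes fragments rRNA, so extra peaks are no grounds for rejection.

2. **Test for loss of untargeted mCherry.** This reveals bystander damage. Use one reporter backbone, matched SNCA and non-targeting spacers, each ortholog's direct repeat, and four replicates. Measure knockdown and fixed-exposure fluorescence at 48 hours.

3. **Divide targeting by non-targeting signal within each enzyme, after subtracting background.** This cancels baseline brightness. At similar knockdown, choose the ratio nearest one, checking the enzyme-by-guide interaction by two-way ANOVA.

4. **Blot a shared tag in non-targeting wells.** Excess protein can make an enzyme look worse. Unless the loser is already less abundant, titrate it down with filler DNA and retest.

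5. **Confirm by triplicate RNA-seq before the time course.** Support for the reporter covers few targets, and the whole pathway analysis depends on this choice. Count genes rising and falling against each enzyme's own control.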